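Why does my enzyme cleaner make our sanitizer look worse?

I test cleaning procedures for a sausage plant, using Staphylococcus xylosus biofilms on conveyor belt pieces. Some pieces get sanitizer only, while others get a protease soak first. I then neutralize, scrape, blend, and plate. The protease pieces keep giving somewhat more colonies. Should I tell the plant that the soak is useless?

The natural first move is to add replicates, but that would repeat any bias. Staphylococcal aggregates can outlast blending, and each makes one colony. If protease separates them, counts can climb even while more cells die.

Include untreated and protease-only pieces, and count the soak and rinse liquids too. An increase from protease alone points toward separation. Then compare your blended samples under a microscope. Where aggregation differs, gently sonicate all neutralized samples to matching particle sizes and stable counts, verifying that a dispersed culture tolerates it. Judge the soak on those counts, since its benefit is currently unknown.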